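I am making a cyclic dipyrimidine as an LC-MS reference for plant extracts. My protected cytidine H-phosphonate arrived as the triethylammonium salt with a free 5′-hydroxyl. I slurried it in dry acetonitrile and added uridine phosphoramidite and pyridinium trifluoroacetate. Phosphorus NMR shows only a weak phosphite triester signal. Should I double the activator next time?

The slurry points to poor solubility, which extra activator will not fix. If your protecting groups allow, apply the detritylation treatment anyway. Per mmol, use 12 mL dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes, add 18 equivalents of pyridine. Evaporate and co-evaporate three times with dry acetonitrile, without washing or chromatography. Once the residue dissolves in acetonitrile, couple at 0.1 M with 1.3 equivalents of amidite alone, since leftover pyridinium dichloroacetate probably activates it. Evidence is limited, so check a small batch by NMR.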